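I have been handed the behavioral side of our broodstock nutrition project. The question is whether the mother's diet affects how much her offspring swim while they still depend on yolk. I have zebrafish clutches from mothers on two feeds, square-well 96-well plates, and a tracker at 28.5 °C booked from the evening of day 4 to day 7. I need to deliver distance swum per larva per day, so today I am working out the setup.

Three nights means evaporation. Topping up would let salts build and then drop abruptly each day, which might weaken the very swimming I am measuring. I will fill the wells to the rim, dry the rims, press on optical qPCR film, and leave it there throughout. Oxygen is my instinctive worry, but larvae this age show no evident harm from sealing. Trapped bubbles can confuse tracking, so I will load spares and exclude those wells. The reported behavioral benefit is unquantified and the salt explanation untested, so I will check that controls still swim vigorously on day 7.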